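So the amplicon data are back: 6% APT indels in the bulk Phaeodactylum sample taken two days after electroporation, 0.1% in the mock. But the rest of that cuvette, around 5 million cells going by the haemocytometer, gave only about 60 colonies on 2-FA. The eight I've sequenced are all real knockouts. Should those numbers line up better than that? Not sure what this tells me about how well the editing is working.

Yes, they should be closer. Editing is working, and the likeliest problem is that few edited cells survive to form colonies. APT knockout requires both alleles, but even independent editing at 6% predicts 0.36% of cells, or 18,000. Allowing for in-frame indels still leaves you over a hundredfold short.

My first suspect is viability. The cells that took up most RNP may be the most damaged, and both PCR and the haemocytometer count dead cells. Next, and easiest to fix, is leaving adenine out of the plates. Adding 5 µg/mL alongside 10 µM 2-FA substantially improves recovery of fresh knockouts while selection holds, though it may close only part of your gap. Third is selecting too early, when knockouts still contain enough APT protein to be killed. Fourth is poor plating, through crowding, harsh spreading or excessive 2-FA.

Next time, plate portions after two, four and seven days of recovery on 2-FA with and without adenine, including the mock on both. Also plate a few hundred cells on plain medium, since adenine inhibits wild type. Repeat the amplicons on day seven, and spike about 200 cells of a confirmed knockout into a wild-type lawn on 2-FA.

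Low nonselective counts or a collapsing indel fraction point to damage, so soften the pulse. If adenine gives more knockouts and the mock stays clear, keep it. A rising resistant fraction means you need longer recovery. Poor recovery of the spike means plating thinner or using the lowest 2-FA dose that kills wild type. If all look fine, suspect mostly monoallelic editing and raise the RNP dose.

Meanwhile, eight real knockouts out of eight shows clean selection, and 60 colonies is enough for most co-editing experiments.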